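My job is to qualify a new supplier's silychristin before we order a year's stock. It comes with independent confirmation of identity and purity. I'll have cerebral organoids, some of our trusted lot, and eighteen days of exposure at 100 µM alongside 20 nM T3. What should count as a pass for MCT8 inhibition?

A mislabelled or dirty powder is the obvious fear, but the independent analysis covers that. I'm less comfortable about certifying one molecular step in tissue that has weeks to respond. Anything I read far downstream will reflect everything else that happens in that time, and may move against my intuition.

Here the tempting criterion is lower HR or KLF9. Yet prolonged silychristin with T3 can push both above T3 alone, as deiodinase inhibition does, and nobody knows why. I could end up returning a good lot.

So a pass will mean less T3 disappearing from the medium, with no requirement for lower expression. I'll run vehicle, T3 alone, and T3 with each lot or 30 µM iopanoic acid, pretreating for 24 hours. Sampling 48 hours after the last complete change, I'll calculate depletion against organoid-free T3 wells. The new lot should cut it about as much as the trusted one, without tissue loss. By LC-MS/MS, the balance of 3,3′-T2 and 3′-T1 should stay near that with T3 alone.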